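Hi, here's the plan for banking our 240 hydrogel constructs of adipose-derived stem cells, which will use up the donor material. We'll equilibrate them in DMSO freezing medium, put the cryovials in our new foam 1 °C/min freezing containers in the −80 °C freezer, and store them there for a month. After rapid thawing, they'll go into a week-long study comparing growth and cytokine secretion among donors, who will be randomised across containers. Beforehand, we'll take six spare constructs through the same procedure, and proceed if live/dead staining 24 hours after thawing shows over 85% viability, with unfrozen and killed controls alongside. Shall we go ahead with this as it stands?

Let's start with what our six spares can tell us. Slow freezing works well for cell suspensions, but a gel delays DMSO entry and removal, and −80 °C is less protective than liquid nitrogen. Since the spares undergo the same procedure, including the month of storage, we test both concerns directly. Staining at 24 hours also catches much of the delayed death. Viability doesn't guarantee normal secretion, but we can reasonably compare donors as thawed material if their freezing histories are alike.

So will 240 constructs freeze as those six did? A foam container has no active control. It gives roughly 1 °C/min when it holds its specified load and has freely circulating −80 °C air around it. Our pilot needs one container, while the bank needs perhaps eight to twenty, depending on capacity. Packed together, these shield one another and warm the surrounding air. Assuming 1 mL per vial, we must remove roughly 130 kJ from the contents alone, with the plastic, foam and door openings adding more. A freezer removes heat slowly at that temperature, so cooling could depart from the pilot's and vary with position. Handling forty times as many constructs could also leave the first ones in DMSO much longer.

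Randomising donors spreads these effects around, but it cannot prevent damage across the bank. We don't know that our freezer would struggle, yet the pilot could pass without ever testing that, and we have no material for a second attempt.

We shouldn't commit the bank as the plan stands, because the scale-up is an untested risk to irreplaceable cells. Let's freeze the six spares among medium-filled dummy vials at the full intended load and handling time, with temperature probes in central and outer containers. If cooling stays near 1 °C/min and viability passes, we bank in that arrangement. Otherwise, we reduce the batch size until both do.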